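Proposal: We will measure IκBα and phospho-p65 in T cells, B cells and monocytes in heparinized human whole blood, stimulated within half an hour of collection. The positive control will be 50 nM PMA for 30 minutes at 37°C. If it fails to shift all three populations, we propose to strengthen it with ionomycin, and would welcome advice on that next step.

Review: Sample aging is the common objection to whole-blood signaling work, but your prompt handling answers it. My concern is that the contingency treats a stimulus as deficient because it is deficient for another, more distant endpoint. Distant endpoints accumulate requirements that early signals need not share, so supplying the customary partner can miss the real reason for a weak result.

Ionomycin earns its place in T cell cytokine assays, whereas early NF-κB activation can probably proceed through protein kinase C alone. You risk covering up a dosing fault in lymphocytes, or rejecting a working control because the monocytes stay still.

In isolated mononuclear cells cultured overnight, your PMA treatment activates essentially all T and B cells without ionomycin, and gives no robust monocyte response. Fresh blood may differ, so pilot it beside such cells from the same donor. Give both preparations vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS in separate tubes. If many T cells remain unshifted in both, check the PMA stock, temperature and fixation. If only the blood falls short, titrate PMA there before trying ionomycin. Accept monocytes that don't shift with PMA, provided that they respond to LPS.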